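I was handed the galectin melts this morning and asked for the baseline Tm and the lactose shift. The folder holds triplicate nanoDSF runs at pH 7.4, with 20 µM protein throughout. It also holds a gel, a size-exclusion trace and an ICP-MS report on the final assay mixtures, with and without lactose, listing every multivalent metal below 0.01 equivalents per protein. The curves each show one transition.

Could anything be propping up this baseline? Zinc or a similar contaminant can cling to a protein's surface, or arrive with the sugar, and inflate Tm. When that is possible, I compare untreated material with Chelex-treated protein, buffer and ligand. But the elemental analysis covers the very mixtures that were melted, and there is far too little metal to occupy a meaningful fraction of the protein.

I will use the runs as they stand. I'll average each triplicate, subtract the protein-only Tm from the Tm with lactose, and report the baseline and shift with their uncertainties.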